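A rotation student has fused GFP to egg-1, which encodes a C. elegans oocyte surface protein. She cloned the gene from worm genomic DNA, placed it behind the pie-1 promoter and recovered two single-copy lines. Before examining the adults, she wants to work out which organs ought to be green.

The natural first try is to reason from germline promoter to oocyte protein and answer oocytes. However, transcription factors can bind anywhere in a construct. Genomic cloning retains introns, introns can contain enhancers, and GATA factors activate intestinal genes. It follows that the intestine is a candidate too, although this mechanism remains untested.

She should scan both intron strands for GATA-factor sites, treating hits as hints, then image whole worms. Before blaming gut granules, she should subtract the gut mean of identically imaged, age-matched untagged adults. A GFP-specific excess beyond control variation in both lines is probably real.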